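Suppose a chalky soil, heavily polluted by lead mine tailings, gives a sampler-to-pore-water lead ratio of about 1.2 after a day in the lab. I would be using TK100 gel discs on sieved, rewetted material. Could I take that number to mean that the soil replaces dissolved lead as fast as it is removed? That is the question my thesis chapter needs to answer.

That number arises because the resin traps lead diffusing through a gel, depleting the pore water at the window while the solids partly refill it. You convert trapped mass to a concentration and divide by the bulk pore water value. Even perfect refilling only gets you to 1, so 1.2 signals that extra lead is being mobilized, unless the measurement is off.

TK100 reads roughly three to ten times above Chelex in heavily polluted soils, and the gap occurs in calcareous ones too, so chalk is no safeguard. Protons released by the resin are the likely cause, although method or run offsets may account for some of it.

Before blaming your discs, put them and Chelex samplers in a stirred, pH-buffered lead standard and correct any calibration error. Then deploy them together on your soil and measure pH at both faces. A gap with acidification at TK100 favours Chelex.

TK100 is the choice for strontium or combined strontium and lead isotopes. For your chapter, don't claim complete resupply from 1.2, and start with Chelex.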